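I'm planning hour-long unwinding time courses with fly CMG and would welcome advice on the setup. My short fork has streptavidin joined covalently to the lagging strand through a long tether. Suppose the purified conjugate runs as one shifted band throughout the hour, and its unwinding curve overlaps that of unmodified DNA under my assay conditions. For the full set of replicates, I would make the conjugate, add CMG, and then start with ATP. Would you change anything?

Your order is appropriate. The concern with attaching a roadblock beforehand comes from short forks with standard biotin-dT, where a lagging-strand streptavidin-type protein present during CMG loading can halve unwinding. That loss is easily blamed on a block to the moving enzyme.

Your overlapping curves settle the matter for this substrate. The protein is there during loading, it stays there, and unwinding is unchanged, so there is no inhibition to misread. The covalent link also prevents the release that free biotin causes when streptavidin is held on duplex biotin-dT.

Prepare more conjugate in the same way. For an azide-modified fork, incubate with 7 mg/ml DBCO-streptavidin for three hours at 37°C, keeping your present tether, and purify the product. This preparation rules out loading CMG first, which costs you nothing here. Add CMG to the purified fork, start with ATP, and sample over the hour alongside unmodified DNA. Go ahead with the replicates using the pre-attached streptavidin.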